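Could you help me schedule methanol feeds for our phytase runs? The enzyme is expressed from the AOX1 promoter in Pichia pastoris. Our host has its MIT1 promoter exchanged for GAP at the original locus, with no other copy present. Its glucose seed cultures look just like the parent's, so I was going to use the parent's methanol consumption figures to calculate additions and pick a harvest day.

Settle the host before calculating feeds. Methanol strongly induces native MIT1, and one GAP copy falls short, so expect weaker AOX1 expression and slower growth. The parent's schedule could overfeed it.

Compare one, two, and three verified copies with a native-promoter control. Measure MIT1, AOX1, and DAS transcripts from the shift through four hours, then follow growth and supernatant formaldehyde for several days. Base your feeds on the lowest dosage matching control growth and clearance. If you intend to tune expression through methanol concentration, restore the native promoter, because extra copies won't recover that response.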